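**Study guide: when the tool injures its subject**

An exposure that is too strong or too long disables the cells that a measurement relies on, and their failure is easily read as a specific effect.

Barium chloride is injected into mouse muscle to provoke repair, but it also kills the stem cells being studied. Large volumes kill more and delay division, making activation look sluggish.

Streptozotocin selectively kills insulin-producing cells in cultured pancreatic islets, but only over a narrow dose range. Slightly more kills nearly everything, by an unknown route. Both tools are informative only within limits.

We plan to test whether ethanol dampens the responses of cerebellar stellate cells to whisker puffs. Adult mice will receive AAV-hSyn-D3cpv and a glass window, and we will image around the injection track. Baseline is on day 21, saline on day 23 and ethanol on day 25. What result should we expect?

Here too, the measured cells bear the exposure, which lengthens with every session.

| Part | Muscle | Islets | Cerebellum |
|---|---|---|---|
| Exposure | Barium | Streptozotocin | Indicator vector |
| Excess | Volume | Concentration | Time |
| Casualty | Stem cells | Other islet cells | Stellate cells |
| Misreading | Slow activation | Selective killing | Suppression by ethanol |

Expect few healthy cells even at baseline. Any further decline would be blamed on ethanol, because it comes last. Unlike the other cases, the established handle here is mainly timing, and the benefit of a lower dose is uncertain.

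These interneurons are bright by days 3–4, but limited evidence puts the end of their usefulness near day 6, or day 12 with mannitol. To fit three sessions:

- Habituate mice to handling and injections before surgery.
- Give 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before the virus.
- Record on days 5, 7 and 9, counterbalancing saline and ethanol.
- Check for beaded axons and missing cells at each session and on day 12.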